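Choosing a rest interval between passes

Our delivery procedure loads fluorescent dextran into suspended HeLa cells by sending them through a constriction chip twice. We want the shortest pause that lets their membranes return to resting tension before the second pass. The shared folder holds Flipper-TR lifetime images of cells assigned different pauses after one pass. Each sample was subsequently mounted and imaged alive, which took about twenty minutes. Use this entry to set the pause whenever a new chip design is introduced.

Build the recovery curve from cells fixed at the end of each pause. The existing samples kept recovering during mounting, so they could suggest that no rest is needed. Paraformaldehyde can preserve lifetime differences in prestained cells, letting each sample represent its intended time.

1. Incubate live cells with 1 µM Flipper-TR for 40 minutes at 37 °C before the run. Adding probe after fixation has not been validated.
2. Reserve an unsqueezed aliquot. Run the rest through once, fixing portions immediately and after two, five and ten minutes. Time these carefully, because the delay until fixation determines how much response remains.
3. Put other stained cells into full-strength and half-strength phosphate-buffered saline, about 274 and 137 mOsm. Fix while the latter are swollen, preferably maintaining each buffer's strength. Evidence for preservation is limited to one cell line, so this pair tests it in ours.
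4. Use 4% paraformaldehyde for 15 minutes at room temperature and two rinses for every tube, including the unsqueezed one. Only identically fixed samples are comparable.
5. Attach the cells to poly-L-lysine-coated glass to hold them still. Image their equators after a uniform delay, avoiding prolonged storage, which is untested.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) per cell and keep the lifetime contributing most photons, generally the longer. Examine the maps, since a normal average can hide high patches.
7. Confirm that swollen cells read above isotonic cells. Without that separation, a flat curve cannot establish recovery, so repeat with faster fixation or arrange live imaging at the chip.
8. Plot lifetime minus the unsqueezed value against time until fixation. Choose the earliest pause at which an initial rise has returned to baseline and stays there across independent runs, extending the series if necessary.

Record this as the recovery time of a relative signal. Lipid composition also influences lifetime, and fixation retains an unknown fraction of the response, so do not convert the values to absolute tension.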